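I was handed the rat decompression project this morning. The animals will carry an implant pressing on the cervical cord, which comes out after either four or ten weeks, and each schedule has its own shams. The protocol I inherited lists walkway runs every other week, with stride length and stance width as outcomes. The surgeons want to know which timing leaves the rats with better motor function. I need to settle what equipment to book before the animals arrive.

What if one timing leaves rats stronger but sorer? They might protect their feet with short, splayed steps, and I would name the wrong winner. So I need rat-appropriate von Frey filaments and tail flick testing alongside every recording, starting at baseline. My ranking will come from terminal swim speed, since buoyancy unloads the feet, and rotarod, each against shams. I'll book the rod for the last week only, because practice might rehabilitate them. Support for this guarding idea is slim, so I'll check whether a non-sedating painkiller lengthens their steps.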